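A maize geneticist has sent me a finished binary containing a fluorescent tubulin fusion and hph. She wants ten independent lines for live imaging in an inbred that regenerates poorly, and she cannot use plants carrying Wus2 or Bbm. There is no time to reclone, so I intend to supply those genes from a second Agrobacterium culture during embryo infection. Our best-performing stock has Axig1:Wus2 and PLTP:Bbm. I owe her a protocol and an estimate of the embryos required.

In a mixed infection, the plants worth keeping come from cells that took up the trait and were stimulated by WUS made next door. Our stock's good record says little about this, because it comes from cells regenerating on their own WUS. Axig1 is weak, and in this role it could yield no lines at all.

1. I will obtain a vector with strong PLTP driving Wus2 as well as Bbm. PLTP on Bbm alone appears insufficient. This choice matters more than batch size.
2. I will put each plasmid into thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Each culture goes to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, and I will combine nine parts reporter with one part morphogene.
3. I will infect 1.5–2 mm embryos for five minutes, including each culture alone as a control.
4. The embryos get seven days of dark co-cultivation at 24°C and seven days of rest.
5. I will mature them on hygromycin until shoots form, then root without selection. The starting dose is 20 mg/L, which I must check against untransformed tissue of this inbred.
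6. I will test for the fusion, hph and morphogenes by PCR, discarding escapes and carriers. Up to a fifth of regenerants may be escapes, and a third to a half of positives may be carriers.
7. I will distinguish plants from one embryo by adaptor-ligation PCR of T-DNA junctions, with wild-type DNA to show background bands.

Ten events at a rate of 0.10 per embryo, doubled for safety, means 200 embryos. These conditions and rates come from sorghum, so my first batches must reset them. Maize work supports strong Wus2 expression, although the direct evidence against Axig1 is thin. If I see good early fluorescence but no reporter-bearing shoots, I will examine Wus2 expression before harvesting more ears.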